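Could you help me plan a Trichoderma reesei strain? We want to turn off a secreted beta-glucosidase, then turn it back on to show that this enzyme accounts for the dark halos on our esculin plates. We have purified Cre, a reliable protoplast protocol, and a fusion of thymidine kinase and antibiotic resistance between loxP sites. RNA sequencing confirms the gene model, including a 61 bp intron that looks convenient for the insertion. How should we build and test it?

I would put the cassette just ahead of the coding sequence. Either location can shut the gene down, but your argument depends on full recovery. Excision leaves 34 bp of loxP plus any outer cloning sequence, and a short intron may tolerate that poorly even when every splice signal survives. You could get small, late halos from perfectly excised strains. The same remnant just upstream of the start codon can have very little effect.

First, confirm the start codon against your transcript data. Design arms that meet about 7 bp before it without removing any bases. This lets the cassette separate promoter from coding sequence while the start codon keeps its native neighbours.

Second, check that the loxP sites point the same way. Assemble the post-excision sequence on screen, remove unnecessary linker bases, and choose the orientation that introduces no extra start codon.

Third, purify a correctly integrated transformant and verify that the halo is lost. Expose its protoplasts to Cre and plate them on fluorodeoxyuridine, alongside protoplasts given no Cre to measure background. About 60 µg/L final is a starting dose borrowed from Fusarium, so titrate it in Trichoderma.

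Fourth, run PCR with a primer on each side of the site and a third within the cassette, giving distinct products for the native, disrupted and excised alleles. Keep isolates whose only band is longer than wild type by the scar length. This excludes recovery caused by surviving wild-type nuclei. If a cassette band also appears, the nuclei are probably mixed, so purify again.

Finally, plate equal inocula of several excisants, the disrupted parent and wild type. Follow halo appearance and strength daily, and use those observations to choose a reading day and cutoff. Please treat this as a real test of the placement, because the supporting evidence is narrow, experience differs between labs, and your gene could be sensitive upstream too.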